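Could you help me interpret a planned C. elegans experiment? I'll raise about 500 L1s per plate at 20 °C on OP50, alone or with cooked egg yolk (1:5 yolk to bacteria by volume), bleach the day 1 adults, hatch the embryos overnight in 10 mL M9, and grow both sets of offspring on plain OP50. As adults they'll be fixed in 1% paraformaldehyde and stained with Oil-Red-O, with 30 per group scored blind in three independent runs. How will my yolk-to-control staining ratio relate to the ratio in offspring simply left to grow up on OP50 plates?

The step that could separate your result from that of continuously fed offspring is the overnight hatch in M9, because the larvae arrest without food, and starvation can affect fat metabolism and later gene expression. To shift your ratio, though, it would have to leave a lasting effect that differs between the offspring of yolk-fed and control mothers.

Embryos take up to roughly half a day to hatch at 20 °C, so most larvae will go without food for only several hours to around half a day. L1s tolerate this well, and the marked lasting effects of arrest are mainly associated with starvation over days. Yolk-fed mothers might provision their embryos better, but that advantage should count for little in a fast so short that both groups recover readily. The larvae then feed for about three days and grow roughly a hundredfold in volume, so the fat you stain is almost entirely made after the arrest. Both groups also get the same bleach, hatch and staining, so any shared proportional effect cancels in the ratio.

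Your yolk-to-control ratio should therefore be about the same as in offspring left to grow up on OP50 plates and stained at the same adult stage, within normal variation between runs. If the offspring of yolk-fed mothers stain more strongly in your three runs, you can read that as an effect of parental diet.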